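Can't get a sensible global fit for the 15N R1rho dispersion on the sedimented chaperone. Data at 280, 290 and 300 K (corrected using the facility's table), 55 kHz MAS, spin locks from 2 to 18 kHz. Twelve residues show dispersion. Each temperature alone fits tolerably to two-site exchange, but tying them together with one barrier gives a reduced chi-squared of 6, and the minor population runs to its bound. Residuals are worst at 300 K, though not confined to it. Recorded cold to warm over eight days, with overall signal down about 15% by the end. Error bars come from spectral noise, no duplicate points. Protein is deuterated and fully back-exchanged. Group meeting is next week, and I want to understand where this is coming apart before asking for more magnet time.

My best bet is that the sample changed, perhaps by dehydrating, and running cold to warm disguised that as temperature dependence. Compare early and late spectra for water intensity, shifts and linewidths, and refit without 300 K.

Next, suspect the temperatures, since the table may miss your spinning and RF heating. Check the water shift, against DSS if present. Compare spans too if the table came from KBr T1, which can misjudge them on some setups, though that would mainly bias the barrier rather than spoil the fit.

The model may also be overconstrained. In fast exchange, population and shift difference are inseparable, so fit their combined amplitude, free the baselines at each temperature, and see whether residues share a rate. Try dropping spin locks below 4 kHz, where coherent dephasing can mimic dispersion. Noise-only errors inflate chi-squared too, so bootstrap the residuals.

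Then request just one day to repeat 280 K with duplicates. Changed rates would implicate the sample.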